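When can I trust a tool to have reached all its targets? Anatomists trace the mouse cortical neurons that project to lower brain regions, and often assign the unlabelled remainder to another class. Small injections miss the earliest-born group, which gets misfiled, and the apparent birth order can flip.

After a mouse heart attack, a fluorescent reporter for activated fibroblasts agrees well with its target protein by day ten. Earlier it misses most activated cells, probably because it lags, so they dilute the "negative" sample. In both cases, unreached cells get counted as something they aren't.

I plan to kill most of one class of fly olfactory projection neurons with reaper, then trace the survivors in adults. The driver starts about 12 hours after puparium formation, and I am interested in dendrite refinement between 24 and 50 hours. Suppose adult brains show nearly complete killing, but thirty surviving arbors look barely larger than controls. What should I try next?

I would be letting a late inspection vouch for an early treatment. Whatever a treatment hasn't yet reached can carry on working, which shrinks the apparent effect. Doomed neighbours would be my missed cortical neurons, and the adult brain my reassuring day ten. If their branches still restrained the survivors, I could wrongly dismiss their influence. Unlike the labelling cases, though, this can't be repaired by reclassifying cells. They must actually go sooner.

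In fly visual T4 neurons, removal by the related killer Hid can take days: half the membrane signal may remain over 50 hours after driver onset, despite 95% loss in adults. For reaper in my cells, that is only a suspicion. So before tracing more arbors, I'll coexpress membrane GFP and image at 24, 37 and 50 hours, normalising to a neuropil counterstain and comparing with same-age controls. If much remains, I'll compare earlier drivers and take whichever leaves least during those hours with the antennal lobe intact.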